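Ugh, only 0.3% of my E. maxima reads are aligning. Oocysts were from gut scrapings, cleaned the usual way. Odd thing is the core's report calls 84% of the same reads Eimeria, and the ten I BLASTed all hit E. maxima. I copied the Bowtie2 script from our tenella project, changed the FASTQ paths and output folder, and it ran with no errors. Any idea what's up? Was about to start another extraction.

Hold off on the extraction, because your script is almost certainly still pointing at the E. tenella index. You changed the reads and output paths but didn't mention the reference. The two species are different enough that very few maxima reads would align, and Bowtie2 wouldn't treat that as an error. The core's report and your BLAST hits both suggest the DNA is fine.

1. Check the -x argument and any variable that sets it. Running bowtie2-inspect -n on that index lists its sequence names, so you can confirm what it contains.
2. Download the E. maxima genome from ToxoDB or NCBI and run bowtie2-build with a clearly named prefix. Update any downstream FASTA and annotation paths as well.
3. Test with -u 100000, which should take minutes at most. If most reads align, run the full set into a fresh folder. The rate may fall short of 84%, since draft references have gaps.

If the index really was maxima, look for adapter read-through with FastQC, trim with fastp and retry with --very-sensitive-local, because the default end-to-end mode copes badly with untrimmed ends. Should that fail too, confirm that the FASTQ paths lead to the files the core classified and that your reference is the whole genome, roughly 46 Mb for the Weybridge assembly.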